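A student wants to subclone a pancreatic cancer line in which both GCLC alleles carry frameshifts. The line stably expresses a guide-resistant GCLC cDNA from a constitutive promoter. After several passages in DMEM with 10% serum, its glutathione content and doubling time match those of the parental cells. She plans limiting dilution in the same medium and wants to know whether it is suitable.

**When does a GCLC knockout need special medium?**

It does when glutathione synthesis is absent. Death is then largely apoptotic, making ferroptosis protection inadequate, and glutathione ethyl ester is unreliable. Cloning calls for fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol.

**Does that apply to her cells?**

It does not, because the cDNA restores synthesis, as their normal glutathione shows.

**How should she proceed?**

She should dilute into ordinary medium. Since experience with GCLC mutants varies between laboratories, she should check colony formation and confirm that each subclone retains GCLC protein.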